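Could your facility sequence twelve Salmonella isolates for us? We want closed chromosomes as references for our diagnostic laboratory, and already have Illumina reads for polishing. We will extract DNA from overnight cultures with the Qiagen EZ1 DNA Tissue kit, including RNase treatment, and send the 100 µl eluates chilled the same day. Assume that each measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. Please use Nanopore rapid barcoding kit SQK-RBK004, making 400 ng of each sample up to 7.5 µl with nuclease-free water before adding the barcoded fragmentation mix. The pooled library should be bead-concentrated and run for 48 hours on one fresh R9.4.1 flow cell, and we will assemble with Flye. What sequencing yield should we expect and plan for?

Twelve Salmonella genomes total about 58 Mb, so 50-fold coverage takes roughly 3 Gb, or nearer 5 Gb once we allow for uneven barcodes and unclassified reads. A fresh R9.4.1 flow cell can supply that with a good rapid library. Your fragments are long enough to give reads spanning the ribosomal operons, chilled delivery should preserve them, and Qubit measurement after RNase treatment makes the DNA mass credible.

The volume is less reassuring. At 55 ng/µl, 400 ng takes 7.3 µl, leaving only 0.2 µl for water. Nearly three quarters of the 10 µl fragmentation reaction will therefore be raw eluate. EZ1 extraction binds DNA to magnetic silica in chaotropic salt, and any salt or wash solution carried over would reach the transposase almost undiluted. Loading the full recommended mass thus also delivers the largest possible dose of anything that inhibits it. Your A260/280 of 1.85 says little about those contaminants, and neither Qubit nor fragment size would reveal them.

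Would the bead concentration rescue this? It would keep salts off the flow cell, but it comes after the transposase has acted. Molecules that were never tagged cannot accept the sequencing adapter, so we could recover plenty of clean DNA and still have mostly idle pores. Running for 48 hours would not make up the deficit. If output fell to 1 Gb, average coverage would be about 17-fold before losses, and the weaker barcodes would probably not close. Illumina polishing cannot bridge those gaps.

I cannot tell from these measurements how much carryover you have, so the untreated eluates might work, but I would not budget on a normal yield from them. You have about 5.5 µg per isolate, enough to absorb purification losses. Let us gently bead-clean each sample before barcoding, elute in a smaller volume of dilute Tris, and requantify. With that change, plan for about 5 Gb, with 5 to 10 Gb a reasonable but unguaranteed expectation.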